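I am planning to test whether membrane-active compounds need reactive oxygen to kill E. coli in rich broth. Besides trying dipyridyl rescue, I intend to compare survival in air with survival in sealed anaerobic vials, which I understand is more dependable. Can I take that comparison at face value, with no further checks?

You can rely on it once you have confirmed that oxygen was excluded and little radical probe signal remains. If killing then persists, yes, reactive oxygen is not required. Sealing the vials does not establish those conditions, so build the checks into the run.

1. Prepare aerobic and anaerobic starter cultures. Use argon-purged broth in sealed vials for the anaerobic arm.
2. Inoculate an identical vial with an obligate aerobe. If it grows, fix the setup and repeat.
3. Give both arms compound or solvent, with no chelator. Measure viable counts and signal from the hydroxyl radical probe HPF, including samples without dye.
4. Read continued killing with little signal as showing that reactive oxygen is dispensable, although it may still contribute in air. Weaker killing only points towards a role, because cells without oxygen also run a different metabolism.

Your dipyridyl experiment needs its own validation. In one E. coli strain at least, during aerobic growth, the chelator boosts SM10 killing some 10- to 50-fold and raises HPF and DNA break signals. It does not reduce counts by itself. Elsewhere it protects some bacteria against colistin or eugenol, so another lab's outcome cannot stand in for yours.

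5. In three independent aerobic cultures, combine solvent and each compound with 0, 250 and 500 µM dipyridyl. Collect counts, HPF readings and no-dye backgrounds.
6. Abandon this test for any compound where killing rises or the signal fails to drop. Otherwise, protection means radicals may contribute, while unchanged killing suggests they are unnecessary only if the signal is back at baseline.

Even protection cannot replace the vials: dipyridyl protects E. coli from OmpC overproduction, which nevertheless kills about as well without oxygen. Run the controlled anaerobic comparison for every compound, and base your conclusions on it.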